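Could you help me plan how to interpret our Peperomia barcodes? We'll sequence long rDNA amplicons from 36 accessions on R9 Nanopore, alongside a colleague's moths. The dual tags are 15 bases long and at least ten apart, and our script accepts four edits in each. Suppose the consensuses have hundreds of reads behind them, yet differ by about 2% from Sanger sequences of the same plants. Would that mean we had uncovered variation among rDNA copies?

I would suspect your tag setting first. Four edits mixes taxa even with that spacing, and about 2% is the consensus error to expect in these plants, probably because other specimens' reads distort the result. Hundreds of reads won't guarantee protection. Reassign the run with both tags required and two edits each, then compare old and new consensuses with the Sanger sequences at equal depth. A drop toward 0.2% would point to a processing artifact. Use the two-edit sequences, and resequence any thin accessions to reach 100 filtered reads.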